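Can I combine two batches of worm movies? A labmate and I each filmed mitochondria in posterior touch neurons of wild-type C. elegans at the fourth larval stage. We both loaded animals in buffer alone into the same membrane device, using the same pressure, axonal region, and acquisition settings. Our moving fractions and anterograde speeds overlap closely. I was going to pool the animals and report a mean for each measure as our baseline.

Both batches were loaded in buffer alone, which is the detail that matters. Pooling becomes misleading when some worms receive levamisole, because 3 mM roughly doubles the proportion of mitochondria in motion and lowers their anterograde speed, even in an identical device. Neither of you used a paralytic, and your restraint matched, so go ahead.

Apply one movement threshold, compute moving over total for each worm, and report the mean and standard error across worms. Summarize speed separately for each direction, and describe the values as a baseline under membrane restraint.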